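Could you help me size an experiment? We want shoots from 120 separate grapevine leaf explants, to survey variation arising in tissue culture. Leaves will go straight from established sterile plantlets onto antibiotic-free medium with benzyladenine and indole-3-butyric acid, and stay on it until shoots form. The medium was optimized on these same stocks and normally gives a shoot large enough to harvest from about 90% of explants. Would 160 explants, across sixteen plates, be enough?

Contamination is the usual reason to cut many spares, but your established sterile stocks make heavy losses unlikely.

You are forecasting yield from an earlier optimization, which can mislead when the material is treated differently in the real run. Grapevine transformation is a striking case: after Agrobacterium infection and selection, an excellent regeneration medium may give no transgenic shoots. The mechanism is unknown, and the response is to re-screen auxin type and dose under those conditions.

That mismatch needs a difference between the tissue used to choose the medium and the tissue that must regenerate. Yours comes from the same stocks and is neither inoculated nor selected, so the 90% figure applies. From 160 explants, expect about 144 to respond, comfortably above your target. Use your usual medium, set up the sixteen plates, and take one shoot from each responding explant.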